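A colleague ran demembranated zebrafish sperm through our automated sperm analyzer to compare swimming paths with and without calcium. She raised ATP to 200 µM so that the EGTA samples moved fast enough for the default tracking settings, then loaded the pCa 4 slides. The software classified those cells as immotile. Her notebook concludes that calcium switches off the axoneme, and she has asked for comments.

That conclusion is premature. Added ATP buys speed at the cost of active cells, and at pCa 4, 200 µM can eliminate beating even though EGTA controls move. She should run 50, 100, 150 and 200 µM ATP in both solutions, with 50 µM ADP for more consistent frequencies, since the limit is poorly established across buffers. She should count beating flagella by eye, because the tracker may miss slow cells. The concentration giving the most steady beating in calcium, probably about 50 µM, then belongs on every slide.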